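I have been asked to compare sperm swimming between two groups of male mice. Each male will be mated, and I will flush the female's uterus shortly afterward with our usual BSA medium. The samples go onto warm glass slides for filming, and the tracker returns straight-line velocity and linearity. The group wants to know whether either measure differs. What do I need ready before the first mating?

I need a surface these cells won't stick to. Roughly three quarters of fresh ejaculated mouse sperm attach to glass by their heads despite BSA, although epididymal sperm rarely do. Their tails keep beating, so the tracker can mistake them for slow swimmers. I'll try a dried film of 0.5–1% agarose on both slide and coverslip. That coating needs validation, so I'll split a fresh ejaculate between coated and bare chambers, looking for about 10% attachment or less with undiminished beating. Then I'll measure unattached tracks and report each male's attached fraction.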